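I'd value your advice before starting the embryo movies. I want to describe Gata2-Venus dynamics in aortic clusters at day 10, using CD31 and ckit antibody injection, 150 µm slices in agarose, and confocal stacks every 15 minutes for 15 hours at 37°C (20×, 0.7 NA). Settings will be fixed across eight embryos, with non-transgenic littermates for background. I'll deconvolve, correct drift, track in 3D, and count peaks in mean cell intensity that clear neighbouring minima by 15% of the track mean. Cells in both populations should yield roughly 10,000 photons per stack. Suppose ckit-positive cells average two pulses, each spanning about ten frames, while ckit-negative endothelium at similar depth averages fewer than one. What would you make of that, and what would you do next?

Counting intensity peaks works best on flat, separated cells, where photons are plentiful, the optical path is constant and each outline contains one cell. The question is how far an aortic slice shares those properties.

Photon supply is adequate. At 10,000 photons, shot noise is about 1%, and even several times that after detection and deconvolution falls well short of 15%. Such noise also produces single-frame spikes, whereas these pulses last roughly two and a half hours. Equally bright endothelium should suffer it equally.

Constant geometry is less assured, because cluster cells are round, crowded and sometimes dividing. Shared drift, bleaching and depth attenuation are largely covered by the endothelial comparison, but rounding or overlap with a bright neighbour is not. To explain the difference, these would have to shift whole-cell means by 15% for hours, repeatedly, across eight embryos. That is plausible for occasional tracks but unlikely for the population with confocal sectioning and 3D tracking.

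The result would therefore support real pulsatile Gata2 reporter expression that is more frequent in ckit-positive cells than in endothelium. Venus maturation and turnover smooth the signal, so the timing describes the reporter and need not match Gata2 protein. The next step is to express pulses per tracked hour, mark divisions and contacts on the traces, and quantify amplitude and spacing. Then relate those features to cell fate, such as gaining ckit or joining a cluster, and test whether altering Gata2 dosage changes them.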